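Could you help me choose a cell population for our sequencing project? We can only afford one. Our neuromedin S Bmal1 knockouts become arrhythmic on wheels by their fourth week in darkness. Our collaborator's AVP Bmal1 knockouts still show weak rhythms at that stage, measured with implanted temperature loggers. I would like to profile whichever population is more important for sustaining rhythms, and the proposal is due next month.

Most people would pick the neuromedin S cells, but your ranking may reflect the equipment. AVP knockouts also mostly lose wheel rhythms after around 10–20 dark days, and the two lines look similar by temperature or home-cage movement. Wheels are no guarantee of revealing a weak rhythm.

Before committing the budget, record both lines and controls with one shared assay for four weeks. Compare the fractions passing a periodogram in equal early and final windows, and favor a population only if a difference survives. Published outcomes vary, making this direct check necessary.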